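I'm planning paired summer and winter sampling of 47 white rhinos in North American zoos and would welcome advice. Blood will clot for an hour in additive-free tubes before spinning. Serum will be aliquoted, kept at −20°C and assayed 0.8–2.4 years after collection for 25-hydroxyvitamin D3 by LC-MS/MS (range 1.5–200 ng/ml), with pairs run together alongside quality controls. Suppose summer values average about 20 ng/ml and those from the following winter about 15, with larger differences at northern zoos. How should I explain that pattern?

Let's follow the molecule. Vitamin D3 comes from skin exposed to UVB or from supplemented feed. Some stays in fat, and some is converted by the liver to 25-hydroxyvitamin D3, which circulates for weeks before further hydroxylation and clearance. Forage supplies mainly D2, whose metabolite has a different mass and is left out of our number. Could diet explain the fall? D3 intake would have to drop in winter, or D2 displace it, more strongly farther north. Feeding records can check that, but weaker sun and longer indoor housing already predict this geography.

In the tube, our analyte stays bound to serum proteins, so little is left in the clot or on the walls, and an hour's wait is harmless. Next comes the freezer, where it might oxidise or isomerise. However, it is very stable in frozen serum, and aliquoting avoids repeated thawing. We would need a 25% loss from about six months' difference in storage. Moreover, with pairs run together, the summer sample is the older one, so decay would shrink our difference. It would not track latitude either.

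Finally, we release it from protein, extract it and ionise it. Some is lost along the way, but the usual labelled internal standard corrects for that, and pairs share the same run. Both means are at least ten times the lower assay limit.

So we should explain the pattern as a real seasonal decline, most likely from reduced skin synthesis in winter, with northern animals getting less UVB and less time outdoors. We can relate each animal's change to latitude, outdoor hours and supplementation. We should report it as 25-hydroxyvitamin D3 specifically, since it does not by itself establish total vitamin D status or deficiency.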